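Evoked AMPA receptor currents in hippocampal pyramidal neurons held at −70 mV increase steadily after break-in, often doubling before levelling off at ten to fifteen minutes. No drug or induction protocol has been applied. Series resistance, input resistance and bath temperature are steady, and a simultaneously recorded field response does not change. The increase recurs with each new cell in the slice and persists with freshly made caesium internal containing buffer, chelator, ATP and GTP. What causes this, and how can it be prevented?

This is most likely run-up caused by dialysis, since it restarts with each cell while the field stays flat. Your listed internal lacks spermine, so my first suspect is polyamine washout. Endogenous polyamines partly block calcium-permeable AMPA receptors, even at −70 mV, and the current grows as they diffuse into the pipette.

Add 0.1 mM spermine to the internal. The effect may not hold in every preparation, so interleave cells with and without it, recording from break-in. With spermine, the amplitude at ten to fifteen minutes should stay close to that of the first thirty seconds.

If it still rises, I would consider these causes:

1. Caesium gradually blocks dendritic potassium channels, improving the transfer of distant synaptic currents. Steady input resistance weakens this explanation without excluding it. Compare with a potassium internal and stimulate closer to the soma.
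2. The recipe may alter AMPA receptor phosphorylation or trafficking, which a fresh batch would reproduce. Try 4 mM MgATP, 0.3 mM GTP, 10 mM phosphocreatine and 0.5 mM EGTA, checking for pH 7.2 to 7.3 and about 290 mOsm.

Also leave some cells unstimulated for fifteen minutes. If their responses grow only once stimulation begins, the test pulses are driving it, so slow them to 0.05 Hz.

If it persists, wait fifteen to twenty minutes and require five flat minutes before treatment. Keep the spermine in, because washout can hide the effect of a drug that relieves the same block. For LTP, where waiting risks losing plasticity, use perforated patch or induce early with an unpaired control pathway.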